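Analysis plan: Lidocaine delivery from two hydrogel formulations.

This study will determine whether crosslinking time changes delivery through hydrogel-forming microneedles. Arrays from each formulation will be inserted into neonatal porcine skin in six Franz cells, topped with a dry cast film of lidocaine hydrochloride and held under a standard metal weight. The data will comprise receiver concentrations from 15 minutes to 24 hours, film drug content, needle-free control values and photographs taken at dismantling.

The standard weighted assembly and ordinary analysis will be used. Loss of insertion is a particular concern under liquid donors, where an unfixed, permeable weight may release needles before they hydrate and produce false zeros. Such designs need an open grid clamped above a spacer. Here the reservoir is a solid film on which the weight bears directly, so that modification is unnecessary.

For each cell, the cumulative amount at sample n will be calculated as Qₙ = CₙV + v(C₁ + … + Cₙ₋₁), where C is concentration, V is receiver volume and v is the volume withdrawn and replaced. The primary outcome will be Q at 24 hours as a percentage of film content.

Formulations will be compared using Welch's t-test, with the mean difference and its 95% confidence interval reported. Individual curves will be plotted beside the controls because the groups are small.

Low values will remain in the analysis. A cell will be excluded only for a documented fault, such as leakage or visibly failed insertion, and every exclusion will be listed.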